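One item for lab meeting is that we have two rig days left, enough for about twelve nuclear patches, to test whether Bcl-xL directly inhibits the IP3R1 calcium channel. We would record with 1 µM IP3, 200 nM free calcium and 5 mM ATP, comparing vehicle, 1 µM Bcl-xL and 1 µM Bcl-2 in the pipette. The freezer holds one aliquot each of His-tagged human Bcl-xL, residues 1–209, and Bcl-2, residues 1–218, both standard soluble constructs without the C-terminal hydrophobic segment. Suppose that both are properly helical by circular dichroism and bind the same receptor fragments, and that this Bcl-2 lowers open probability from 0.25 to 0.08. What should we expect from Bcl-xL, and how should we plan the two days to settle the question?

My first instinct is that Bcl-xL should copy Bcl-2, since they share a fold and bind the same fragments. But what else differs between these pipettes?

Gross misfolding is unlikely given the circular dichroism. Access is also equal, because in an on-nucleus patch the pipette bathes the receptor's cytoplasmic face. Storage buffers could differ, and a small disturbance of 200 nM calcium could alter gating, so that possibility survives.

Then there is the truncation. It looks matched, but equivalent cuts need not have equivalent costs. I know that the hydrophobic tail anchors these proteins in membranes, concentrating and orienting them, and that in Bcl-xL it can also occupy the binding groove and influence dimerisation. Bcl-2 evidently inhibits without its tail, but Bcl-xL may not. Helicity and fragment binding cannot tell me, since neither tests gating of an intact channel in a membrane. A working Bcl-2 control would thus validate the rig while leaving a Bcl-xL negative ambiguous.

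Bcl-xL is also known to be capable of sensitising IP3 receptors under some conditions, which further weakens the analogy. A baseline of 0.25 leaves room to see movement either way. I lean towards little or no inhibition by this construct, without much certainty. I am much surer that such a result would not exclude inhibition by the whole protein.

Would more patches or a higher dose help? Four patches per group might reveal a threefold fall, but no replication restores a missing segment. Using the freezer aliquot settles the matter only if it inhibits, and that is a poor gamble for the last rig days.

I would tell lab meeting to obtain full-length Bcl-xL before spending them. Then I would interleave about five patches with it, five with its exact storage buffer, including any detergent, and two with Bcl-2 in that buffer, with free calcium checked in the final solutions. If the days cannot move, the same allocation can test the freezer protein, but a flat result must read as no inhibition detected with residues 1–209 at 1 µM, leaving the Bcl-xL question open.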